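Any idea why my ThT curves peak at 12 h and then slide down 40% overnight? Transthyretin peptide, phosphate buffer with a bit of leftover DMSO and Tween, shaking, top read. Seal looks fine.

Most likely your fibrils are clumping and then settling or sticking to the walls. Short peptide fibrils readily bundle under shaking, which buries dye binding sites and moves material out of the light path. A 40% fall after the peak is common and rarely means they are dissolving.

Look at the wells against a light for flecks or a ring at the meniscus, then pipette a few up and down and reread. Recovery points to settling or loose clumps, although tight bundles may stay dim. For the next run, use a non-binding plate, shake for only 10 to 30 seconds before each read, and try half the peptide concentration. Bottom reading with well scanning helps if you have it. Gentler shaking will probably lengthen the lag.

The next candidate is dye loss through bleaching or adsorption. Add another 10 µM of fresh ThT to a mixed well and to a blank. A return towards the peak in the sample alone suggests the dye was limiting, in which case start with 20 to 25 µM freshly prepared ThT and read every 10 to 15 minutes with fewer flashes.

Since you read from the top, also check for condensation, which can form under a perfectly good seal. If a fresh seal restores the signal, that's your cause, so do this before disturbing the wells. Keeping the lid heater slightly warmer than the plate prevents it. The DMSO and Tween are less likely culprits, but match them across all wells and blanks, since both can shift the kinetics and Tween can raise the background.

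If the decline persists, spin samples from 12 and 24 hours at about 20,000 g for 30 minutes and measure the soluble peptide by HPLC. Equally low values mean the aggregate is still there. You can then take approximate lag and half-times from the rising phase, but avoid using the final intensity as a measure of fibril yield.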